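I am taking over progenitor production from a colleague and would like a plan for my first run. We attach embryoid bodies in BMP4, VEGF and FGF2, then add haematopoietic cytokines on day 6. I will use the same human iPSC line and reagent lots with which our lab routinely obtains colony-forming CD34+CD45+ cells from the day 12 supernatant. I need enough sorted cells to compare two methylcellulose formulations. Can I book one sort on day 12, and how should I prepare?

Yes, book day 12. That date becomes risky when it is carried over to attached dog iPSC embryoid bodies, whose double-positive cells appear around days 6–7 and can vanish by day 9. You are using a human line under the conditions in which your lab already recovers functional progenitors on day 12. There is no reason to move the harvest or stagger your platings.

1. Work out how many cells you need for both formulations, with triplicate dishes for each. Divide by the lab's usual sorted yield per well, and add spare wells for staining controls and handling losses.
2. Follow the established feeding schedule and use your colleague's definition of day 0, so that your day 12 means the same thing as theirs.
3. On day 12, collect the supernatant and a gentle rinse. Pass them through a strainer, spin at about 300 × g for five minutes, and count viable cells.
4. Block Fc receptors, stain for human CD34 and CD45, wash, and add a viability dye. Prepare single-stain controls for compensation and fluorescence-minus-one controls for gating.
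5. Sort live, single, double-positive cells into cold collection medium. Both markers are needed, because CD34 alone includes endothelial-like cells and CD45 alone includes more differentiated blood cells. Reanalyse a small aliquot for purity.
6. Split one sorted suspension between the two formulations at equal density. Using the same pool prevents differences between preparations from being mistaken for an effect of the medium.
7. Incubate the dishes with good humidity for 14 days, then score them with the labels concealed. Report each colony type per thousand cells plated.

Repeat the comparison with independent differentiations before choosing a formulation, because replicate dishes from one sort do not capture variation between runs.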